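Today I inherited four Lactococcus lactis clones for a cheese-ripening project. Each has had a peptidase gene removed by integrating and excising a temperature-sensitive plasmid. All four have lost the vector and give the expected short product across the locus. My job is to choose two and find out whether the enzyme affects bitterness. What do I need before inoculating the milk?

Above all, I need a PCR with both primers inside the deleted sequence, clear of related peptidase genes. During pMAD deletion in Bacillus subtilis, even a single-copy target sometimes gains a copy elsewhere, which junction and vector checks miss. That evidence is thin and does not cover Lactococcus, but an expressed copy could hide an effect on bitterness.

I will accept clones with no product, provided parental DNA amplifies, water stays blank and each clone amplifies an unrelated locus. I will restreak positives, retest fresh DNA and discard any that stay positive.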